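Dear colleague,

Things we call inactive are often just less active, and a sensitive system can hide the difference. Yeast researchers meet this when they put a potent enzyme under a sugar-controlled switch. Growth can suffer with the switch off, probably because a few enzyme molecules are still made and each modifies many targets. Any control defined by its label is open to such trouble, which brings me to your proposal.

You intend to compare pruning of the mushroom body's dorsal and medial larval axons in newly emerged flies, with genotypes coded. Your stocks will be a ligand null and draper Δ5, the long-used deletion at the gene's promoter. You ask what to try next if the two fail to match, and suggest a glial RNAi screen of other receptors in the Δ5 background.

Your screen would take a damaged switch as proof that nothing is being made, and even a trickle can sustain a process. Your promoter lesion stands where the yeast's off setting does, with pruning as the sensitive response. The defect will read too small, and you could spend months seeking a receptor to explain work that Draper is doing. The yeast researcher can reinterpret the settings as low and high expression, but your question requires actual absence.

So get a protein null first. Δ5 leaves Draper behind, and most mushroom bodies prune normally, whereas a coding null disrupts every one. Delete the coding region or disrupt an essential exon common to all isoforms, then blot, since a frameshift can spare a shorter form. Score the null, Δ5, the ligand null and wild type together, and save your screen for any gap that remains.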